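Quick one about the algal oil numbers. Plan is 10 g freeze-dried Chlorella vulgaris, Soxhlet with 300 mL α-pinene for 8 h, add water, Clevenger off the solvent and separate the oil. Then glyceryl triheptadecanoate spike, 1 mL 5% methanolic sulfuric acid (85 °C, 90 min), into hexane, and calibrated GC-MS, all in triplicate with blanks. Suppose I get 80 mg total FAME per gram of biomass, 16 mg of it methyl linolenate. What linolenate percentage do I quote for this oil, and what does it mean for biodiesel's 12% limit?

The step I'd weigh most is the extraction, because α-pinene boils near 156 °C and your oil sits in that flask for hours. Linolenate can oxidize or isomerize, particularly if the pinene contains peroxides. However, refluxing vapour largely excludes air, and purely thermal isomerization and polymerization are slow until roughly 200 °C or above. With fresh solvent I'd expect modest losses. Your spike goes in afterwards and won't correct them, but they would lower the linolenate share, so they can't explain a high result. You would also still be measuring the oil this process actually produces.

The other concern is an undercounted total. For 16 mg to be only 12%, total FAME would have to be 133 mg/g, meaning you had missed 53 mg/g of other esters. That is unlikely provided you methylate a small aliquot suited to 1 mL of reagent and include Chlorella's C16:2 and C16:3 peaks, which common calibration mixtures omit. Residual pinene would inflate the oil's weight but would not enter this ratio.

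Quote 16/80, or 20% methyl linolenate by mass of total FAME, for the α-pinene-extracted oil. That is 8 percentage points above the EN 14214 maximum of 12%, so biodiesel made from this oil alone would be expected to fail that criterion, although formal compliance is measured on finished fuel by EN 14103. You would need partial hydrogenation or blending. The ceiling is 60% algal esters with a linolenate-free partner, and about half and half with a low-linolenate stock would leave some margin.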